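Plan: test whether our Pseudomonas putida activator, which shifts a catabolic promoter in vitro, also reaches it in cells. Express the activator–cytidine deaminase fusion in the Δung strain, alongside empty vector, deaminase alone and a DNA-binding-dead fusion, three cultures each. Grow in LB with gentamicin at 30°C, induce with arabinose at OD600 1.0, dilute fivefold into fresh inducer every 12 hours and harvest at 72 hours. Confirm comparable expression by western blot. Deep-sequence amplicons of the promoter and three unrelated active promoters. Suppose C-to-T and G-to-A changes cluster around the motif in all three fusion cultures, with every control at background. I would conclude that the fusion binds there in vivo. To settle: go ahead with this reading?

One alternative explanation is that the deaminase simply favours this stretch of DNA. Many cytidine deaminases need single-stranded DNA, which active promoters expose, and they also have sequence preferences. However, deaminase alone and the binding-dead fusion encounter the same sequence at comparable expression, while the three unrelated promoters test for general attraction to transcribed DNA. All are at background in your scenario.

A subtler possibility is that the functional activator switches this promoter on indirectly, making it a better substrate only in the fusion cultures. That should produce edits around the transcription start and transcribed region, and probably at the other active promoters too. Clustering around the motif, in a promoter the protein already binds in vitro, is much more simply explained by direct recruitment.

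The host could also interfere by removing uracils before they become mutations, but deleting ung addresses the main repair route. Residual repair, weak arabinose induction in P. putida or a missing effector in LB would tend to erase a signal, so they cannot explain a positive one. The raised mutation rate of the Δung strain is shared by the controls. Over 72 hours, selection could expand an early mutant, but it is unlikely to produce clusters of deaminase-type changes in three separate cultures. Seeing both C-to-T and G-to-A changes fits deamination of the two strands.

Finally, the edits accumulate over time from an induced protein, so they do not measure occupancy at native levels or demonstrate activation. Your conclusion claims neither, since it says only that the fusion binds there in cells.

I would go ahead with this reading as planned. Given the pattern you describe, I am confident that the risk of mistaking an artefact for binding is low.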